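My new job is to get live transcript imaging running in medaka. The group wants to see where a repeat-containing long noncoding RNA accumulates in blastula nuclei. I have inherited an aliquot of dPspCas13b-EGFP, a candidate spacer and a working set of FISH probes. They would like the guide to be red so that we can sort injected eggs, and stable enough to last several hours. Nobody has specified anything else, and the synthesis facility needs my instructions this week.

I will put the dye and any stabilizing chemistry on the 5′ spacer end and keep the direct repeat completely native. PspCas13b guides run spacer first and repeat last, and the protein must recognize that repeat. Letting the facility choose an end, or copying the two-ended protection used for Cas9, ignores this asymmetry. Cy3 on the 3′ repeat can destroy labeling, perhaps through altered folding or binding, while Cy3 on the spacer can improve contrast even without other protection.

First, I will write the specification as 5′-Cy3-spacer-repeat-3′-OH and add "no modifications in the repeat." For stability, I will request the optional 2′-O-methyl phosphorothioate on the first three spacer nucleotides. If we ever change to RfxCas13d, I must move the chemistry to the 3′ end, where its spacer lies.

Second, I will ask for synthesis on an ordinary support, with Cy3 coupled as the final phosphoramidite and mild deprotection. Conjugating Cy3 NHS ester to a 5′ amino linker is also acceptable. Either product needs HPLC purification.

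Third, I will preassemble 5.6 µM protein with 8.4 µM guide and inject about 1 nL at the one-cell stage. Siblings will get an unmodified guide or a non-targeting one.

Fourth, I will titrate for signal-to-noise, including a mix with a third as much guide. I will resist adding protein to rescue faint spots, because surplus dPspCas13b raises background.

Fifth, I will use red only to sort eggs. Cytoplasmic Cy3 dots can be nonspecific, so I will score nuclear EGFP puncta, leave out the larger nucleolar aggregates, and confirm the rest with our single-molecule FISH probes.

These amounts and expectations come from zebrafish, and the repeat-end failure is known for just one dye and guide with this ortholog. My controls will have to show whether the design helps in medaka before I order more targets.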